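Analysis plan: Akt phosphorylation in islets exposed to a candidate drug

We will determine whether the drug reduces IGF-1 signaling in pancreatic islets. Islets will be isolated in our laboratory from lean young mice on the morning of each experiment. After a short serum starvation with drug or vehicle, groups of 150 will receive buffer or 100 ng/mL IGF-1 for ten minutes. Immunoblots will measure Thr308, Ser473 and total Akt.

IGF-1 alone will serve as the positive control. That choice can fail in cadaveric human islets, where isolation, shipping or culture stress may leave mTOR/S6K1 chronically active and uncouple the receptor from Akt. Adding an mTOR-lowering sensitizer such as MSDC-0160 can then help, although laboratories' findings are mixed and the benefit needs local confirmation. Our islets come from healthy mice and are used on the day of isolation, so they have no history of transport or prolonged culture. We will therefore use conventional stimulation without a sensitizer.

At each site, phospho-Akt will be divided by total Akt and expressed relative to the unstimulated vehicle sample from the same isolation. Each independent isolation will count as one replicate. The primary outcome will be the fold response to IGF-1 with drug versus without it, compared by a paired t test on log values and reported with a 95% confidence interval.

As routine quality control, the analyst will confirm that IGF-1 raises both sites in vehicle-treated islets before interpreting any drug effect.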